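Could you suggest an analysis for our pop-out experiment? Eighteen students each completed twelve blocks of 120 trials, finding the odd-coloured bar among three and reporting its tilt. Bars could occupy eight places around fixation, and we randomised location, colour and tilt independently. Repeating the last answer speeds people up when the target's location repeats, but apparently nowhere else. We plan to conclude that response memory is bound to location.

Test older trials before concluding that, since their responses may help at other locations even when the latest doesn't. Evidence for this is limited, so check yours.

Regress reaction time on response match, location history, their interaction and colour match for lags 1–8 together, with participant-varying effects. Strict binding requires intervals excluding a meaningful different-location benefit both at lag one and across a prespecified older window.

Then sum past response matches (±0.5), discounted exponentially by lag, under three spatial weightings: equal everywhere, same location only, and exp(−distance/σ). Fit the decay and σ per participant, and compare AIC.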